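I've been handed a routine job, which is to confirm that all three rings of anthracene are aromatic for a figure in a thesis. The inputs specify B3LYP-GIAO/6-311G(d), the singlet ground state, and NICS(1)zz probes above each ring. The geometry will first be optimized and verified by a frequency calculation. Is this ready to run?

I needn't fret about a poor structure, since the frequency calculation will confirm a minimum. What catches my eye is that every label comes from one method, and consistency under one set of conditions can conceal dependence on them. Antibody potency, for instance, can hold up on reassay yet differ inexplicably in another batch of rabbits.

For that to hurt me, reasonable methods would have to disagree about the category. They do for triplet anthracene, where UB3LYP's excess of 10 ppm or more makes nonaromatic outer rings look antiaromatic. My inputs, though, specify the closed-shell ground state, where ordinary B3LYP reliably identifies benzenoid rings as aromatic.

So I'll submit as written. I'll read −σzz at 1 Å above each center, with z normal to the molecule, and label the clearly negative rings aromatic.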